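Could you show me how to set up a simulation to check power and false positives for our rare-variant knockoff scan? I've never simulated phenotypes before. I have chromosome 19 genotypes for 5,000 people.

Keep your real genotypes, build phenotypes from variants you choose, and see how often the scan recovers them.

1. Apply your usual QC, define the windows and generate the knockoffs. They don't depend on phenotype, so you can reuse them. Use the same generator and window score as in your real scan, since calibration depends on the pair.

2. For each replicate, pick 20 well-separated 10 kb regions. In each, make 10 to 20% of variants with MAF below 1% causal. Plant plenty of regions, because the standard single-knockoff filter needs ten discoveries to select anything at 10% FDR.

3. Build the phenotype in R, where Gs is a list of causal minor-allele dosage matrices, one per region, with no missing values or monomorphic sites:

```r
h <- 0.005  # variance explained per region
g <- rowSums(sapply(Gs, function(G) {
  w <- -log10(colMeans(G) / 2)  # rarer means larger effect
  sample(c(-1, 1), 1) * sqrt(h) * drop(scale(G %*% w))
}))
y <- g + rnorm(length(g), sd = sqrt(1 - var(g)))
```

4. Run your full pipeline with h at 0.002, 0.005 and 0.01, using 200 replicates each. Time five first.

5. Record power as the fraction of causal regions found. Record the false discovery proportion as selected windows containing no causal variant divided by all selected windows, or zero if there are none. Its average is your FDR, which should be at or below target, allowing about two standard errors.

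6. Run 500 replicates of pure noise. At 10% FDR, at most about 10% should select anything. Repeat with an ancestry PC explaining 5% of the variance to check your covariate adjustment. Passing doesn't replace step 5, since noise has no signal to leak into neighbouring windows.

Start with one run at h = 0.02. It should recover nearly everything, and failure usually means mismatched sample order or coordinates.

If FDR comes out high, look at where the false hits fall. Those beside causal regions suggest LD leakage, so check your generator. Hidden Markov model knockoffs scored by marginal p-values (each window tested alone) can exceed the target even for common variants, possibly because they reproduce LD too weakly. Second-order knockoffs can also fail for rare variants. If you use either, rerun with sequential regression knockoffs, as in KnockoffScreen, before trying coarser windows. Scattered false hits suggest uncorrected structure or poor knockoffs for very rare variants, so add PCs or raise the minimum allele count per window, then recheck FDR.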